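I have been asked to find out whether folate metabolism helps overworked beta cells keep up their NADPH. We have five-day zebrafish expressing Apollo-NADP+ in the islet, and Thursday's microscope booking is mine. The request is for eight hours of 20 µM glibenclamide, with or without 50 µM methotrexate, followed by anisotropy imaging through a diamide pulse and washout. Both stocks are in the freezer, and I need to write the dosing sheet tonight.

If I put both drugs in at breakfast, I could wrongly report that folate does nothing. Stress seems to enlarge the NADP+ pool and recruit folate cycling to reduce it. Hours of methotrexate may also inhibit NAD kinase, so the extra NADP+ never forms and I have no deficit to see. Shortening the stress could lose the adaptation too.

So glibenclamide runs the full eight hours, and methotrexate or vehicle goes in at hour seven, staggered fish by fish. I will add unstressed controls, an eight-hour co-treatment arm and a final-hour 200 µM UK5099 arm to show that I can detect slowing.

I will record five minutes of baseline, five in 10 mM diamide and ten of washout. My key number is the anisotropy shift, r(20 min) − r(5 min). Late methotrexate should leave the plateau below baseline with little change in half-time, so my fits must be free to end low.

The kinase explanation is only inferred, and I would need to measure NADP pools before claiming it.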